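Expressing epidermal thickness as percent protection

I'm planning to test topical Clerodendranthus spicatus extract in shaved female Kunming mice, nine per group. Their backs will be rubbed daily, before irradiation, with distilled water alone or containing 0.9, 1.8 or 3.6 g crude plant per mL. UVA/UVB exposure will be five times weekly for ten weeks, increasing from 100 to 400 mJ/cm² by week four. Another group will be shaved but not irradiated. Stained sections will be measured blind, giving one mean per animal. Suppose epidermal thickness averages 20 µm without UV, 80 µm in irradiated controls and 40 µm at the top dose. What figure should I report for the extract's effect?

Rubbing and wetting can alter UV penetration or mildly thicken the epidermis, but your irradiated controls receive the same water treatment, so this is already included in the comparison. Only the unirradiated baseline lacks it. Even if rubbing raised that baseline from 20 to 25 µm, protection would move only from 67% to 73%, which leaves the interpretation intact.

A concentrated, phenolic-rich extract applied before exposure will also probably absorb UV, and screening could account for much of the benefit. That still counts as protection, but these data would not demonstrate an antioxidant or repair mechanism. Such a claim would need further work, such as an absorbance spectrum and a group treated after irradiation.

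For the calculation, use the thickening caused by UV, since the normal 20 µm is not damage. UV adds 60 µm in controls and 20 µm at the top dose, giving (80 − 40)/(80 − 20) = 67%. Report about 67% protection against UV-induced epidermal thickening at 3.6 g crude plant per mL, applied before exposure, alongside the three means. The 50% figure describes the reduction in total thickness and should be labelled that way if you include it.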